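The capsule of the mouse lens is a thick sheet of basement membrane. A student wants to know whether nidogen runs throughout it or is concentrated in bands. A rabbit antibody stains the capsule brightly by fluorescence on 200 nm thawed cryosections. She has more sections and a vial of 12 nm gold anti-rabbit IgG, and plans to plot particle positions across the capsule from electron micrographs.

A hasty plot could show a few scattered particles and wrongly suggest that nidogen is scarce or unpatterned. Consider what produces a particle:

Particle count ≈ bound primaries × sites offered per primary × fraction of sites that gold reaches and binds.

Specific, bright fluorescence shows that the first factor is adequate. It says nothing about the last, because bulky gold probably enters cross-linked matrix far less readily than fluorescent IgG does. Unconjugated IgG should travel like the fluorescent antibody, and once bound it may offer gold more sites, in more accessible places.

This leads to three layers, with washes between them. After blocking in IgG-free BSA, apply the rabbit primary overnight at 4°C, unconjugated goat anti-rabbit IgG for two to three hours, and 12 nm gold anti-goat IgG at about 1:15 for two hours. Avoid goat serum.

The bridge adds up to roughly 10–15 nm, so interpret only bands much farther apart. Evidence for the gain is narrow and qualitative, so run two-layer, no-primary and no-bridge sections alongside.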